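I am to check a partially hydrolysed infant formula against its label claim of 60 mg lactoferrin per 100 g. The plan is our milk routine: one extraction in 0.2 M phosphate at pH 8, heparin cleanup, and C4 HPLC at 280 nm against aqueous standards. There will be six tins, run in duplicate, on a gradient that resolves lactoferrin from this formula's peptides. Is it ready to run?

My first thought is that peptides could crowd the peak, but the gradient takes care of that. I am less comfortable that samples and standards take different routes to the detector. Whenever an analyte must be freed from a material and then captured, some can be lost at either step, and a standard that skips both says nothing about how much. The fraction can also change with the material.

Here lactoferrin has to leave the formula and stick to heparin. Food components may hold it back, and calcium inhibits the binding. Either would lower my result, and I could fail a properly fortified batch. Plain pH 8 phosphate often works well, but for partially hydrolysed formula labs disagree, with recovery ranging from about half to over 90%. The number of extractions might matter, though the cause is untested.

So I need a recovery check before running the tins. I will spike the powder at levels spanning the claim, extract twice in warm phosphate, and calculate 100 × (spiked result − unspiked result) / amount added.

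If that is below 90%, I will make fresh phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, adjusting it to pH 6.0 last. On one lab's evidence, heparin binding survives this much urea, the additives work best together, and recovery with them drops towards pH 8. As the claim is under 100 mg/100 g, I will pool two or three extractions and repeat the spikes in the new buffer.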